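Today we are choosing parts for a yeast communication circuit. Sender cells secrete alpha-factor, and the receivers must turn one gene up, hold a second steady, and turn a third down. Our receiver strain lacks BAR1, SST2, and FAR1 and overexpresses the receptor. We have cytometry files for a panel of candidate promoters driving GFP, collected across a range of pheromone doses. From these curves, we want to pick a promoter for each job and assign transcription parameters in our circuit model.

Begin by measuring what pheromone does to GFP under promoters it does not regulate. Build PGK1 and TDH3 versions at the same locus in the receiver strain, and run them beside the candidates and a reporter-free strain at every dose and time.

Expect those controls to brighten. In a strain like ours, reporter per cell can rise three- to fourfold regardless of promoter. The mechanism is unresolved, but the rise scales with dose, needs Ste12, and happens without Far1-mediated arrest. It multiplies every curve in our panel. If you choose from raw curves, your activated part may be unregulated, and your apparently steady part may be repressed.

Now work through the files. Draw gates that include shmooing cells, and export fluorescence and side scatter in linear units. Subtract the reporter-free signal for the matching treatment, and call the remainder F. Treated F over untreated F is the raw response, R.

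Next, divide F by side scatter, our proxy for size and morphology, and take the treated-to-untreated ratio again. Look at the constitutive controls first. Their curves should now lie near one, and if they do not, scatter is an inadequate correction.

Then make a second estimate. Call the controls' raw response B, and compute R/B at each dose and time, propagating the replicate error in both. You must measure B, since my round figure cannot calibrate your cells.

Only now should you assign the jobs. A corrected response clearly above one gives you a candidate for activation, one near unity shows no detectable specific regulation, and one clearly below suggests repression. Confirm your choices with mRNA measurements before fitting transcription parameters.

Finally, put both raw and corrected curves on each datasheet, and keep B as a separate factor in the model. The extra protein is real, so wherever a job depends on protein per cell, the uncorrected curve is the one to use.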